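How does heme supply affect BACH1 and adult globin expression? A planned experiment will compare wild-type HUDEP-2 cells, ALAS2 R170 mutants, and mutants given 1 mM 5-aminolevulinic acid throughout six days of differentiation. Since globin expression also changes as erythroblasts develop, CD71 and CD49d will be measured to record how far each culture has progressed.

The variable under study, heme supply, is disturbed in the very cells being staged. Marker staging works because CD71 and CD49d decline during normal maturation. Reasoning backward from low signal to late stage requires that nothing else lowers them, and one perturbation can lower both. Indeed, these mutants have less of each than wild type, while slides show a smaller mature fraction.

It follows that interpreting globin needs a measure of stage that uses neither marker. Prepare May-Grünwald-Giemsa slides from all three conditions, count stages, and report the proportions beside the flow results.

Is that sure to reveal the true stage? No. You can rely on it to show whether the readouts disagree, but hemoglobin-poor cells may look deceptively young. Favoring nuclear condensation over cytoplasmic color is a precaution worth trying. Although 5-aminolevulinic acid increases the mature-looking share, it also raises hemoglobin, so it cannot prove the slides right. Interpret BACH1 and globin against both readouts, and specify which one each maturity statement rests on.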